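To kill a few chosen liver cells in a mouse, geneticists put a toxin receptor behind two stop signals. One is removed throughout the tissue and the other only in the targets. Yet prolonged toxin can cause scarring with the second stop still in place, possibly because it leaks. In general, even a slightly permeable barrier matters when a large population sits behind it.

**Apply the idea**

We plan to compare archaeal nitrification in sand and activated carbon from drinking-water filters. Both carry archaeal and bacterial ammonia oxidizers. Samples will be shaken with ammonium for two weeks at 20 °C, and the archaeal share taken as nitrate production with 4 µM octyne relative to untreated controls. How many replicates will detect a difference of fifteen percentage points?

This design also trusts a block on a large population, where any seepage would be counted as the effect of interest.

| Mouse liver | Filter material |
|---|---|
| Remaining stop signal | Octyne |
| Numerous bystander cells | Bacterial oxidizers |
| Scarring blamed on target removal | Nitrate credited to archaea |

The match is one of logic, with no common mechanism implied. Archaeal shares would read high, and unequal inhibition could supply all fifteen points, however many replicates agree.

Even replenished octyne can leave bacteria substantially active in stream sediment. Sorption is one untested explanation, and filter media need their own check. Pilot each material with several octyne doses and uninhibited, acetylene and no-ammonium controls. Quantify both groups' amoA genes before and after. Where bacterial growth accompanies nitrate production under octyne, fit the treatments jointly to estimate that material's uninhibited fraction. Then choose the replicate number from the uncertainty in the corrected shares.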